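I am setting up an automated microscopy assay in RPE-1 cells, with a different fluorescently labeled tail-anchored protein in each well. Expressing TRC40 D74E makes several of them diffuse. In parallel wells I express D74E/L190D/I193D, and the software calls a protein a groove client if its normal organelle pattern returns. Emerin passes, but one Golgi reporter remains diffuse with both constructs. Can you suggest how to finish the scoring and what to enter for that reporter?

Enter it as unresolved, and look for a histidine near the middle of its transmembrane segment. Your software assumes that the aspartates release every client. However, they can alter the groove's selectivity, and histidine-bearing golgins such as giantin can stay bound and diffuse. Flag all your reporters by this feature. Knowing which ones have backup pathways will not identify the exceptions.

Next, add wells expressing D74E/L190K/I193K, along with wild-type and empty-vector wells. Compare cells with similar TRC40 expression, and use digitonin washout to check that the diffuse signal is cytosolic.

Recovery of localization with aspartates supports ordinary groove binding, even if it is partial. Recovery only with lysines suggests charge-sensitive groove binding. Failure with both raises the possibility of another interaction, including chaperoning.

Because imaging is indirect, confirm the assignment by immunoprecipitation from detergent-free cytosol, comparing reporter-to-bait ratios with D74E. The charge explanation has support from only a few related golgins, so also image a reporter with its histidine replaced and see whether the aspartate construct now releases it.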